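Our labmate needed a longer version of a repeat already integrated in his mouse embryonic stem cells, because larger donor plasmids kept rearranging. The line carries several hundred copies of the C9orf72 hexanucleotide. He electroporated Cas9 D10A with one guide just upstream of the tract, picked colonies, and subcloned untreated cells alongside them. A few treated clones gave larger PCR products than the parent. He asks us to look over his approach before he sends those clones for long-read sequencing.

His approach is sound. Nicking becomes a poor choice at the FXN and TCF4 triplet repeats, where it has produced no detectable expansion and an adjacent break by wild-type Cas9 is the better route. His repeat is C9orf72, however, where nicks yield several expansions for each contraction and cutting often causes contractions and deletions. He should keep the nickase and sequence the candidates as planned, confirming length, purity, mosaicism and both flanks. Experience across labs is mixed, so he should also check that his untreated subclones lack similar gains.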